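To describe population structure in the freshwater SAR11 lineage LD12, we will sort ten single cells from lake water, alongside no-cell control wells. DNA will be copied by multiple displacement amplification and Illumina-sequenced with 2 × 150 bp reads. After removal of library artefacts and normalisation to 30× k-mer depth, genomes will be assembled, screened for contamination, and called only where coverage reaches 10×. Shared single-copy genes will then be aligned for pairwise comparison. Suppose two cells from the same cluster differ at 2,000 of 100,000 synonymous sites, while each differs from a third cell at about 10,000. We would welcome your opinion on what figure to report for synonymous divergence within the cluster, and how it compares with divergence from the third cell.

We have 2,000 differences in 100,000 sites for the close pair, or 2%, against about 10% for the third cell. Before trusting those figures, we should ask how many differences the method could have created.

Each genome starts from a single cell, so an early copying error or damaged base can spread through the amplified DNA and survive our 10× threshold. However, the phi29 polymerase used in this amplification proofreads, and random sequencing errors largely disappear in the consensus. A rough allowance of one error per 100,000 to one per 10,000 bases in each assembly gives us about 2 to 20 false differences per pair. We would need around 200 just to move 2.0% to 1.8%. Such errors would matter for nearly identical cells, but they are negligible here.

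Uneven amplification will also leave gaps and some chimeras. Gaps mainly reduce the number of genes we can compare, and chimeras mainly disrupt their arrangement. With 100,000 synonymous sites in shared single-copy genes, neither is likely to change the contrast appreciably.

Then we consider repeated substitutions at one site. A simple Jukes–Cantor correction takes 0.020 to 0.0203 and 0.10 to about 0.107. An AT-rich composition would raise the larger figure a little more, but we are far from saturation.

We can therefore report about 2% synonymous divergence, or 0.02 per synonymous site, for this within-cluster pair. Divergence from the third cell is about 10%, or roughly 0.11 after correction, so it is about five times greater.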